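**Finding the smallest repeatable droplet from a pump-driven injector**

When timed pulses from a small diaphragm air pump push watery liquid into oil through a glass tip about 110 µm wide, the smallest repeatable droplets come from maximum pressure, meaning full motor drive, and brief pulses. Expect a minimum of about 25 nL, reached with a pulse of 10 ms or less. Turning the pressure down seems the natural way to dispense less, but lower pressure needs longer pulses for stable ejection and roughly doubles the minimum volume.

The cause is unsettled. Weak, brief pulses may fail to overcome surface tension at the tip. Alternatively, the motor may start erratically at reduced drive. You can find the right setting without knowing which.

**What to do**

1. Time the pump's power electronically. Start at maximum pressure and 10 ms.
2. Photograph replicate drops in oil beside a scale, and estimate volume from diameter as V = πd³/6. A drop 363 µm across holds 25 nL. The estimate holds only for round, unbroken drops.
3. Hold pressure fixed and vary pulse duration to find both ends of the stable range. Pulses that are too short are unstable at any pressure. With watery liquid at maximum pressure, longer pulses can also be unstable, though the evidence for that is thin.
4. Repeat at a lower pressure, and compare the smallest stable drops and their scatter.
5. Fit volume against duration within the stable range, and confirm your chosen setting with fresh drops. Recalibrate when the needle, fluid or pressure changes.

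If you do not need the smallest dose, lower pressure is workable for watery liquid and gives a tighter calibration fit over its own range of pulses. It does not improve shot-to-shot scatter: expect a standard deviation of about 15% of the volume at low, medium or maximum pressure.

**Limits**

A thick syrup ejects reproducibly only at maximum pressure, and its minimum is larger, about 70 nL.

These figures are established only for one pump design with a 112.5 µm tip, so treat them as starting points. Whether maximum pressure also gives the smallest drop with much finer tips, or with other pumps or valve-gated reservoirs, is not established. Nor should you count on a volume measured in oil being the volume delivered into tissue. Whatever your equipment, compare pressures with your own needle and fluid.

If maximum pressure gives the smaller stable drop, use it with the shortest stable pulse for minimal doses. Otherwise, use whichever setting reaches your dose with less scatter.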